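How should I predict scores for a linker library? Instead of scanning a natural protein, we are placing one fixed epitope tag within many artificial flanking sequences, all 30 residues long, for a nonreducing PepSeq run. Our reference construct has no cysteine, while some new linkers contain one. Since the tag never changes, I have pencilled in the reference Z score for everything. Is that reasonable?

Predict lower scores for the linkers with one cysteine, however far it lies from the tag. It tends to cost enrichment in PepSeq, so do not budget for a dimer avidity boost. Give the other linkers a wide range in both directions, since context can shift Z several-fold without a consistent amino acid pattern.

The cysteine trend has not been widely tested. Check yours by substituting cysteine at several separate flanking sites in the reference, running triplicates, and calculating the median variant-to-reference Z ratio. Use that as your expected penalty.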